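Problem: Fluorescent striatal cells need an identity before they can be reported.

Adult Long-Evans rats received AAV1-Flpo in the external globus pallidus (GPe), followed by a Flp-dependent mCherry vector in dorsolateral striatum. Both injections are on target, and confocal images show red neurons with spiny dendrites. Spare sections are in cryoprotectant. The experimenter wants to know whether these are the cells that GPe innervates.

Cause: A striatal neuron turns red when AAV1 reaches it either across a synapse from GPe or backward along its own axon. The projection into GPe is massive, but judging by its size can greatly exaggerate the backward contribution. This preparation appears to label mainly recipients.

Remedy: Use a feature on which the routes disagree. GPe boutons are roughly fivefold denser in matrix than in striosomes, whereas neurons projecting to GPe show no preference.

1. Deliver AAV1-Flpo at 7 × 10^12 vg/mL, starting from 1.3 mm behind bregma, 2.9 mm lateral and 5.4 mm below the cortical surface.
2. Inject the reporter a week later (1.5 mm anterior, 3.8 mm lateral, 3.6 mm deep), and wait over two weeks. Spare sections prepared this way will serve.
3. Give comparison rats 5% FluoroGold at the same GPe site, at least four days before perfusion.
4. Trace GPe axons separately. Require VGAT rather than VGluT1 or VGluT2 in their boutons, since motor cortical and thalamic axons also prefer matrix.
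5. Outline striosomes with mu-opioid receptor staining. Match each to an equal adjacent matrix area within the reporter's spread.
6. Count somata and calculate matrix/(matrix + striosome) by animal, giving V for virus and T for tracer.

Interpretation: V near T suggests retrograde labeling. A strong shift toward the bouton pattern supports transsynaptic spread. Treating all labeled striosomal cells as retrograde caps contamination at roughly (1 − V)/(1 − T). This assumes that retrograde AAV1 samples cells as FluoroGold does and that the reporter works equally in both compartments, so confirm that a constitutive reporter with the same capsid labels striosomes.

Limits: Outcomes vary among laboratories, so run the comparison yourself and repeat it for each pathway. Report putative recipients. Proof for single cells requires optogenetic recording, with a cesium chloride internal because potassium chloride can miss over half the responses.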